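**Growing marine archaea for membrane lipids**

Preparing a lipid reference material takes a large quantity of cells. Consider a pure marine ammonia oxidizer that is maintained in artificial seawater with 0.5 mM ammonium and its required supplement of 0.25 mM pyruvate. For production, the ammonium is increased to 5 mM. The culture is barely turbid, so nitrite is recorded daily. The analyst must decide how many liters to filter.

A volume calculated from nitrite alone may deliver too few cells, and any figure for lipid per cell will then be too low. Pyruvate is destroyed as it removes the peroxide formed during ammonia oxidation. A dose that suits a maintenance culture can therefore run out in richer medium, after which cells may go on making nitrite without multiplying.

The remedy is to increase both ingredients together:

Pyruvate supplied (mM) ≥ 0.5 × cumulative ammonium supplied (mM).

This production medium needs at least 2.5 mM, along with checks for bacteria that could feed on it. The proportion is borrowed from *Nitrososphaera viennensis* and rests on limited evidence, so verify it for a marine isolate. Plot cell counts against nitrite from early growth through harvest. Late points should stay on the early line. If they flatten, replenish pyruvate and recount.

To obtain the filtration volume, divide the cells required by the final measured density, then by the fraction that the filter recovers.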